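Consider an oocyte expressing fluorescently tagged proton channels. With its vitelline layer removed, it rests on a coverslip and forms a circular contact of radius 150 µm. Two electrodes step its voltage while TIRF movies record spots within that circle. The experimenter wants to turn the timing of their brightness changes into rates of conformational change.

Let the contact have radius a and capacitance per area C, above saline of height h and resistivity ρ.

During a steady voltage ramp, membrane inside radius r draws current πr²C(dV/dt). That current crosses rings of resistance ρ dr/(2πrh). Integrating to the edge shows that the centre lags by ρCa²/(4h). For a step, the corresponding slowest time constant is τ ≈ ρCa²/(6h).

Taking 0.8 Ω·m and 0.01 F/m² gives roughly 6 ms at 5 nm and 0.6 ms at 50 nm, before folding increases both. Direct fitting would mistake this delay for protein motion.

Thus h must grow substantially while staying below the roughly 100 nm evanescent depth. Albumin weakens adhesion but contributes only nanometres. A hydrated, conducting cushion is required, and polyethylenimine supplies one notwithstanding its positive charge. Apply the 750 kDa polymer to clean glass at 8.6 mg/mL in saline for 30 minutes, rinse, and mount the oocyte wet.

These heights are illustrative and do not establish submillisecond control. Measure τ beneath the cell with di-8-ANEPPS, and trust only transitions several times slower.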